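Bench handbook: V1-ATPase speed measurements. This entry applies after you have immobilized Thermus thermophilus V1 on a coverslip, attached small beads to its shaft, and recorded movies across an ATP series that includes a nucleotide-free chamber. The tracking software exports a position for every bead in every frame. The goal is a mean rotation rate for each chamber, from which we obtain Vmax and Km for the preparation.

1. Discard only doublets and tracks that hop between beads. Many rotors look like blobs, and insisting on circles can select slow ones while leaving Km looking normal.
2. Calculate the two-sided power spectrum of x + iy. Subtract reverse power R from forward power F, because nonrotational noise cancels on average.
3. Measure directionality as sum(F − R)/sum(F + R), up to half the frame rate. To exclude drift, begin at the lesser of 10 Hz and 5% of the usual rate.
4. Trim pausing records to their longest run above one-third of top speed, so that stops do not distort the peak.
5. Read speed from the center of a Gaussian fitted to F − R. Do not substitute angle counting, which drops revolutions in noisy tracks.
6. Provisionally accept directionality of at least 0.15 overall and 0.2 during the run, with 80% or more of the difference area under the Gaussian. Raise these limits until nucleotide-free beads almost never qualify.
7. Average every accepted bead per chamber before fitting, so that the kinetics represent the population.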